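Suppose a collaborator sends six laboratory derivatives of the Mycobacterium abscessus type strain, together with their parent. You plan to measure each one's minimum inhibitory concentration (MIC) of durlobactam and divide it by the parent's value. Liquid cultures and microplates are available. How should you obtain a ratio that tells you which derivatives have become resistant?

An MIC arises from growth in a particular medium over a particular time, and dividing by the parent's MIC does not cancel those conditions. Losing the protein PonA1 gives a ratio above sixteen on five-day 7H10 agar, but at most two in three-day 7H9 broth. Since twofold is ordinary assay variation, broth cannot separate such mutants from their parent.

It follows that you need agar dilution. Spot all seven cultures on 7H10 containing doubling durlobactam concentrations from 1 to 128 mg/L. Take the lowest concentration preventing visible growth on day five, and judge resistance from those ratios.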